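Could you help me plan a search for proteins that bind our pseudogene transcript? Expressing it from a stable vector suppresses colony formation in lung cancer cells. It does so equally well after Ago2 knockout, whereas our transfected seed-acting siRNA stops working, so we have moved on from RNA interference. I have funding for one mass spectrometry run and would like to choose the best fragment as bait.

Your control was transfected, but your transcript is expressed. Cells lacking Ago2 can stop responding to siRNAs yet still respond to expressed shRNAs, so your protein search may be premature. Labs disagree on this, so check your line before spending the money.

Express two known seed-acting shRNAs and a scrambled hairpin, matching the transcript's vector, selection and timing. Verify expression and compare colonies with scrambled within each genotype. If knockout rescues the shRNAs but not your transcript, you have evidence against interference and can choose baits. If the shRNAs still work, interference remains possible.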